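A chemist buying fucoidan, a seaweed polysaccharide, naturally assumes that the jar contains it. Yet powders sold under that name vary widely, and some contain none that is detectable. They can still give a plausible molecular weight and carbohydrate infrared bands, so another substance's properties get credited to fucoidan.

Cell biologists meet something similar with the respiration inhibitor antimycin A. One lot can stop heart-derived cells dividing while others barely slow them, although all raise the same stress marker. Nobody knows why. In both cases, the result follows the particular purchase while a reassuring check misses the difference.

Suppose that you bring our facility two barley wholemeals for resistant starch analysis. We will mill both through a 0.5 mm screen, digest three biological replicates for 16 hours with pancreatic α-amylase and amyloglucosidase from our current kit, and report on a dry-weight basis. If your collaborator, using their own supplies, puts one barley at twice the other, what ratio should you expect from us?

Expecting the same ratio means trusting separately bought reagents to behave alike. Specifications cover only a few properties, and your sample may respond to the others. Here the amylase corresponds to the powder or inhibitor, and the kit control to the reassuring check. Our ratio could be larger or smaller than two, and you might wrongly blame the grain. Unlike fucoidan, the enzyme has no established composition test that would warn you, so lots must be compared in use.

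For barley, this is a suspicion. In wheat wholemeal, changing only the α-amylase lot can double measured resistant starch while kit controls and purified starch barely move. Flours shift unequally, so their ratios change too.

Please send your collaborator's amylase lot number and enough flour for several runs. We will assay both barleys side by side with two lots, holding all other reagents constant. If the ratios disagree, report each separately and claim only what both support.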